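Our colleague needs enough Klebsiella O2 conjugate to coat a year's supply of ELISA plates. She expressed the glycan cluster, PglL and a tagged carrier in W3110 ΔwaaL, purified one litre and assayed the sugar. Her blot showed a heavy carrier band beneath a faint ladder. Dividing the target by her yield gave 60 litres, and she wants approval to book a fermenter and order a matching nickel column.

Faint ladders can arise because K-12 retains O-antigen genes that hinder some foreign glycosylation systems, even without WaaL. Her 60 litres may therefore reflect a fixable host problem. Before ordering, she should quantify ladder/(ladder + unmodified carrier) on an unsaturated blot. If that is low, she should delete wbbH through wbbL, keep wecA, and repeat the pilot in both strains under identical conditions. Sugar yield can rise roughly tenfold, although her carrier may behave differently. She should size the fermenter and column from purified conjugate sugar per litre in whichever host she adopts.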